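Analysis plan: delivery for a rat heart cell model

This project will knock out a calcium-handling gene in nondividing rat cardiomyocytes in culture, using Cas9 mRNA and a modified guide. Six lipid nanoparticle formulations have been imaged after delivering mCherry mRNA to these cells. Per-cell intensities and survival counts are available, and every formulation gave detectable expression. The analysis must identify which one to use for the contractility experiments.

The imaged particles carried mCherry, a short transcript, while the working particles must deliver long Cas9 mRNA together with a small guide. That change can overturn even a severalfold brightness advantage, so intensity will eliminate no candidate.

All six will be reloaded with identical editing cargo and tested at two doses, with three wells each. Selection will rest on viability and ratios of mean indel fractions at matched dose on day 14, confirmed with fresh particles and cells. Evidence for reversal is limited and neuronal, so this comparison will check whether it applies here.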